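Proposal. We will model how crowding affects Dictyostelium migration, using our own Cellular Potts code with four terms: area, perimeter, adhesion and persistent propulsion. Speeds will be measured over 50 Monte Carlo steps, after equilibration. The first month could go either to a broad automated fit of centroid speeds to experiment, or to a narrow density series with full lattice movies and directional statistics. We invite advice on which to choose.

Review. Lattice jitter is the familiar objection to simulated speeds, but your 50-step interval should suppress it. My concern is that the amoebae are assembled from separately updated sites, with no rule keeping them together. When a model permits a physically impossible shortcut, an optimiser will use it as readily as a real mechanism.

In Morpheus, persistently driven cells can get faster with crowding, probably by splitting and passing through each other, and enforcing connectivity can reverse the trend. For your code this is only a suspicion. If it holds, however, dense speeds will be too high, and the fit could select parameters precisely because they tear cells apart.

Take the narrow series, and use it to establish cell integrity before interpreting any acceleration. Colour the amoebae individually, count connected components for each, allowing for any wrapping at the boundaries, and plot the share that are broken against density. Be especially wary if speed increases while persistence time does not. Next, rerun every density with a rule rejecting moves that disconnect a cell, leaving all else alone. Verify that solitary amoebae still move realistically, and carry that version forward to the broad fit.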